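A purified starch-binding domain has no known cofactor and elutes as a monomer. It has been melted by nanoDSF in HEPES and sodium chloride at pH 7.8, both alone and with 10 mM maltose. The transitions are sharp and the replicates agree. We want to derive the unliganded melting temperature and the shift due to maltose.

Reading Tm directly assumes nothing is bound, yet even non-metalloproteins capture stray metal. Metal binding only the folded state multiplies that state's statistical weight by 1 + [M]/Kd, where [M] is free metal. Therefore:

ΔG(unfolding) = ΔG(metal-free) + RT ln(1 + [M]/Kd).

The added term raises Tm and vanishes without metal. So treat protein, buffer and maltose separately with buffer-equilibrated Chelex, remove it, and melt in triplicate beside matched untreated samples. If Tm(untreated) − Tm(treated) clearly exceeds scatter, confirm with EDTA and metal add-back. Report the treated baseline and the shift Tm(treated, with maltose) − Tm(treated, alone).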